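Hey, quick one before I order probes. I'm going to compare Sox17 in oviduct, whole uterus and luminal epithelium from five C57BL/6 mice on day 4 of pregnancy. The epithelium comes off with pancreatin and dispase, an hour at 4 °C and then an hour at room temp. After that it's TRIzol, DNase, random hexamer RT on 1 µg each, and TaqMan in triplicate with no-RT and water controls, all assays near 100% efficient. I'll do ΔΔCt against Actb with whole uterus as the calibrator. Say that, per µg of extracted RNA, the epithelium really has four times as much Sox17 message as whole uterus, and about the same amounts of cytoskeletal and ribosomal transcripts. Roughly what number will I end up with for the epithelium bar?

Your bar will be the Sox17 ratio between epithelium and whole uterus divided by the Actb ratio between the same samples. So the thing to think about is whether Actb differs between them, given that whole uterus includes stroma and myometrium and your epithelial prep largely doesn't. If the epithelium had half as much Actb per µg, for example, a true fourfold difference would plot as eightfold.

But Actb is a cytoskeletal transcript, and you've specified that those are about equal per µg of extracted RNA. That also covers anything the two hours of digestion might do, since your figures describe the RNA that actually comes out of the prep. With 1 µg going into each RT, Actb should come up at about the same Ct in both. A small mismatch of 0.2 cycles would only move the answer to about 3.5 or 4.6, so it's a sound reference for this comparison.

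At near 100% efficiency, four times as much Sox17 template crosses threshold two cycles earlier. To use made-up Cts, if whole uterus gives 26 for Sox17 and 18 for Actb, its ΔCt is 8. The epithelium would give 24 and 18, for a ΔCt of 6. That makes ΔΔCt equal to −2, and the fold change is 2². The oviduct samples don't enter this calculation, and individual mice will scatter somewhat around the mean.

Go ahead and order the probes. With whole uterus set to 1, your epithelium bar should come out at about 4.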